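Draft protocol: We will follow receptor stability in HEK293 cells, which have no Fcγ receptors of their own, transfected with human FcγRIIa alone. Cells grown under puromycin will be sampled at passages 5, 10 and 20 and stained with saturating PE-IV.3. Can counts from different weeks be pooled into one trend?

Comments: A trend from a saturating antibody can mislead when a similar protein shares the surface, since excess antibody may label that too and conceal a loss. IV.3 can do so with FcγRIIb, so cells bearing both need unlabeled aglycosylated 2B6 in every tube. Results differ among labs, and you should test that block if you ever move to such cells.

Your line has no FcγRIIb to contribute. The counts will track IIa without 2B6, and can be pooled once each session is calibrated.

1. Establish saturation on both cells and capture beads.
2. Stain washed cells on ice with azide for about 20 minutes, then wash cold.
3. Stain beads at the same concentration each session, and fit log capacity against log fluorescence.
4. Subtract converted background and plot binding sites per cell against passage.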